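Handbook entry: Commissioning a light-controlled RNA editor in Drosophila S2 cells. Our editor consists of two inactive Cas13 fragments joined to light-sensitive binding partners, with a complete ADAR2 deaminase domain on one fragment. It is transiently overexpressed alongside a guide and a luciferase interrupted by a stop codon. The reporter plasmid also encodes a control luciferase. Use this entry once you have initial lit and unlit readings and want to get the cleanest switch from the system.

1. Prepare five conditions: reporter alone (R), reporter plus the deaminase-bearing fragment without guide (A), A plus targeting guide (G), and the full system in darkness (D) and light (L). Condition A matters most, because the deaminase is always active and, when hyperactive and abundant, can repair the stop codon unguided.

2. Normalize to the control luciferase and match deaminase expression. Otherwise, differences in dose will look like differences in design.

3. Repeat G with a non-targeting guide to test dependence on pairing. Repeat A with the deaminase fused to an unrelated protein to test whether Cas13 is needed at all.

4. Calculate A−R for guide-independent editing, G−A for the guide's contribution, and D−G for dark reassembly. Treat these as estimates, since the components interact.

5. If (A−R)/(D−R) is large, compare wild-type and hyperactive deaminases before touching the guide, which usually adds only a little leak. Choose the highest L/D that gives enough editing. Include E488Q/T490A without assuming it is quiet, because it tends to raise both lit and dark signals. Lower expression may also help, but test it.

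6. Redesign guides to reduce leak if G−A is substantial. Change the split site or dimerizer if D−G is substantial. Each remedy addresses its own term.

7. Tile spacer lengths and mismatch positions in light and darkness. Keep 50-nucleotide spacers in the panel, as they can give more induced editing than 30-nucleotide ones.

8. Report L/D as the dynamic range. L/R overstates it by ignoring the editor's leak.

9. Sequence RT-PCR products to confirm that luminescence reflects editing. Divide the guanosine peak by the sum of the adenosine and guanosine peaks at the target.

The expected ranking rests on transient overexpression with one reporter and may not hold in fly cells. Repeat these measurements for endogenous targets, low expression, self-assembling splits or split deaminases.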